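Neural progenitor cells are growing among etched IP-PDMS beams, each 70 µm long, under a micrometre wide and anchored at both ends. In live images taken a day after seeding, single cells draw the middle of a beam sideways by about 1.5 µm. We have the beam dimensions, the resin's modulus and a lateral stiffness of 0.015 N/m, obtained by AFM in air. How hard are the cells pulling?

A beam moves until its restoring force balances the cell's pull, so F = kδ, where k is the stiffness in medium. Immersion alone can soften such beams about sixfold, while warming and two days of culture add little. The apparent 22 nN is thus provisionally about 4 nN. That factor rests on one design, so measure your own k.

Mount the substrate at 90° and, in liquid, push across the beam's width with a calibrated tipless cantilever whose stiffness k_c is within threefold of the expected k. At tilt θ, its effective stiffness is k_c/cos²θ. On rigid substrate, only the cantilever yields. At midspan, both springs yield in series. The ratio of rigid slope to beam slope is therefore S = 1 + k_c/(k cos²θ), giving

k = k_c/[(S − 1)cos²θ].

Check linearity out to 1.5 µm, then multiply by δ.

Expect k to exceed models without prestress by three to eight times, possibly because shrinkage tensions the beam. Neither substitute 192EI/L³ nor apply a large-deflection factor derived for untensioned beams.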